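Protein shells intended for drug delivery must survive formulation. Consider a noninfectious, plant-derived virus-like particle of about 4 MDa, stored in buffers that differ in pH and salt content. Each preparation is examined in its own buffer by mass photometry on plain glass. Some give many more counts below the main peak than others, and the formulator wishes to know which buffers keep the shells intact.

A buffer can change adhesion without changing integrity. With rAAV8, repeated binding and unbinding brings false low-mass counts that particle-free blanks cannot correct. Whether other shells behave this way needs checking.

For each buffer, retain negative masses and calculate unbinding/(binding + unbinding) in mirrored windows around the shell mass. If the low-mass spreads on both sides of zero rise with this fraction, suspect a surface artifact, since the cleanest histogram may merely reflect the strongest sticking. Leave those counts unassigned unless sedimentation velocity confirms species slower than intact shells.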